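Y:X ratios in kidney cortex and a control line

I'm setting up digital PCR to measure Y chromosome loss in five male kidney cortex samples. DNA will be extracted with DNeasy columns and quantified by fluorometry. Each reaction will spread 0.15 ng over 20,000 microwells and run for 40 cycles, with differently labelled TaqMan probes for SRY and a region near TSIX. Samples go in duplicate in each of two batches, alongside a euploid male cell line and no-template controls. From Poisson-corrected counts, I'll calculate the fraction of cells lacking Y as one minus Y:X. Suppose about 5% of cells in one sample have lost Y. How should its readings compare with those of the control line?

Digital PCR precision depends on how many target molecules are counted. A diploid human cell holds about 6.5 pg of DNA, so 0.15 ng supplies only about 23 copies each of X and Y, leaving nearly all 20,000 wells empty. A 5% loss removes about one Y copy per reaction, while each count fluctuates by about five through sampling alone.

The Y:X ratio therefore has a standard deviation of roughly √(2/23), or 30%, per reaction. Pooling all four reactions brings that to about 15%, and the difference from an equally noisy control is uncertain by about 21%. Poisson correction accounts for multiply occupied wells but cannot remove this noise. Raising the input to around 60 ng would give about 9,000 copies per target per reaction and cut the uncertainty in that difference to a little over 1%, enough to separate 0.95 from 1.00.

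At the planned input, the sample will be indistinguishable from the control, with individual ratios for both commonly falling anywhere from about 0.7 to 1.3.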